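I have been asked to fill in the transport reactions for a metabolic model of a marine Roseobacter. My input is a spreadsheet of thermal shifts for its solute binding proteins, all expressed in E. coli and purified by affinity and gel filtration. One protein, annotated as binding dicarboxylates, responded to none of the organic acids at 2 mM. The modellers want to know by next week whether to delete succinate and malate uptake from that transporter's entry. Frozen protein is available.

The quick answer would be to treat no shift as no binding and delete both reactions. That could build a false negative into every later simulation. E. coli makes both acids, and this protein may have arrived with one in its pocket. I am tempted to argue that 2 mM ligand must add stability regardless, as equilibrium predicts. In practice, a true ligand can give nothing before exhaustive dialysis and about 10 °C afterwards.

So I will mark the entry unresolved and request four consecutive dialyses with strong agitation, followed by the same organic acid plate at 30 µM protein. If that fails, we will unfold in 6 M guanidine hydrochloride, refold by dialysing twice, filter, verify cooperative melting and rescreen.

Acids giving about 2 °C or more go to calorimetry with their close relatives, since I cannot rank substrates by shift. A stoichiometry well below one that rises with further stripping would point to leftover ligand.

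I do not know how common this problem is. Even a second blank would leave persistent occupancy or bad refolding possible.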